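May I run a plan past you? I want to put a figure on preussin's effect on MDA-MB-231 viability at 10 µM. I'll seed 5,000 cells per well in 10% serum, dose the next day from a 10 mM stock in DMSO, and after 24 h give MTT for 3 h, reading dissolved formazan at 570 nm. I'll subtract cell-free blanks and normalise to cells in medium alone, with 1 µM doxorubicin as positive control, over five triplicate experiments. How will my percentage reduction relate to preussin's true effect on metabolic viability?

I'll begin with what differs between the treated and reference wells. Diluting a 10 mM stock to 10 µM gives 0.1% DMSO, which the medium-only wells lack, so the measured reduction includes any solvent effect. Could that be large enough to matter? MDA-MB-231 cells generally tolerate 0.1% well for 24 hours, with clear toxicity usually needing something nearer 1% or more. My rough expectation is a change of zero to a few percent. If preussin truly left 70% of the signal and DMSO left 98%, I would measure a reduction of about 31% instead of 30%. That would only affect the interpretation if preussin's own effect were a few percent.

Next I wonder whether the signal stays proportional to metabolic activity. Starting from 5,000 cells in what I take to be a 96-well plate, I would expect roughly 10,000 to 15,000 at most by the reading. They should still be subconfluent, and three hours of MTT should give a usable signal without saturation. Direct reduction of the dye also seems unlikely, since preussin is a pyrrolidine alcohol without an obvious strongly reducing group, and it is present at about a hundredth of the usual MTT concentration.

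I would therefore expect your percentage reduction to be a good estimate of preussin's true effect on metabolic viability at 10 µM and 24 hours, with any solvent bias probably lost within ordinary assay scatter. Adding 0.1% DMSO wells is a cheap way to document that, but I would not expect it to shift the figure appreciably. I would report the result as a reduction in MTT metabolic activity relative to untreated cells, since it can reflect slower growth and lower activity per cell as well as death.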